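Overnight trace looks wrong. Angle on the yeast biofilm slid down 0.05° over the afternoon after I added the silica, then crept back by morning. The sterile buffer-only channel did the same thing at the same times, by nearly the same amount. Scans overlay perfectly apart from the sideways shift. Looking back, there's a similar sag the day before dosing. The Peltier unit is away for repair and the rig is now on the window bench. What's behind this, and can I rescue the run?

This is almost certainly temperature drift, and the run is probably recoverable. Without the Peltier, the window bench warms the rig each afternoon, lowering the buffer's refractive index. At roughly 0.01° of angle per °C, your dip needs only about 4 to 5 °C. The matching sterile channel and the sag before dosing both point away from the silica, and the unchanged scan shape fits too.

Zero both channels just before dosing and subtract the buffer trace from the biofilm trace. If their responses differ slightly, use the previous day's sag to fit a scaling factor, allowing for film growth. That earlier sag should vanish after correction, and the remaining wobble shows how small an effect you can trust. If nothing exceeds it after dosing, report no detectable shift.

Subtraction can't undo any effect of warming on the yeast, so repeat the run if the result is marginal or important.

Until the Peltier returns, move the rig away from sun and vents, cover the flow cell with an insulated box, and keep the buffer beside it. Tape a temperature logger next to the cell and record a day's baseline. The angle should fall whenever the temperature rises, which will confirm the cause. If the rig can't move, shade it and dose in the evening.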